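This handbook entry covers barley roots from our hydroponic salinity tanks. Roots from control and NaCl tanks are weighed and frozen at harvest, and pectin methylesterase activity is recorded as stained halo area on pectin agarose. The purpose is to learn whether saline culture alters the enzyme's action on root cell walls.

1. Extract in 500 mM KCl, so that control protein never meets added NaCl.
2. Cast gels with and without the tanks' NaCl concentration. Salt may stimulate enzyme already present, an effect lost when all extracts share one gel.
3. Load each extract equally on both gels and compare its halos, which holds enzyme amount constant. Include boiled extract, since salt could alter staining.
4. Blot pectin from both root groups with antibody 2F4 to detect de-esterification. The evidence for activation comes from Arabidopsis, so barley walls need their own check.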